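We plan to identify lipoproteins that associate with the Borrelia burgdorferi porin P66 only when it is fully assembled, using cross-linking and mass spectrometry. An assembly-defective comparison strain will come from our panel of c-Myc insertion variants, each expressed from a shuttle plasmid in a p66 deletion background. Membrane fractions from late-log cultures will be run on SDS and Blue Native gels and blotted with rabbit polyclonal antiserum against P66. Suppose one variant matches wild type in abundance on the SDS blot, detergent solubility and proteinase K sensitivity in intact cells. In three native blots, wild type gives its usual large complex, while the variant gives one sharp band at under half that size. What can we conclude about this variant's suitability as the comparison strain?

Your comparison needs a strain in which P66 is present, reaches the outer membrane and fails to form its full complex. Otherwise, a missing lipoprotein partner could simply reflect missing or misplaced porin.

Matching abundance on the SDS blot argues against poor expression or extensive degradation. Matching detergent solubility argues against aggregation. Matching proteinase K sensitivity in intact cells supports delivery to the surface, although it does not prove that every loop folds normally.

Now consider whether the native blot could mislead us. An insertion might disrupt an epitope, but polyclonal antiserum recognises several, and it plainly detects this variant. Yet which forms has it been shown to detect? Only the denatured chain and a small native species, both of which may display surfaces that assembly buries. If few epitopes remain accessible in the full complex, altering one could remove most of its signal. The wild-type lane cannot control for this, because that protein has no insertion.

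An empty position on this blot could thus mean that the complex never formed, that it fell apart in detergent, or that it is present and poorly stained. I cannot work out which from these observations. In either of the last two cases, your experiment would compare two strains containing assembled P66.

An antibody against Myc might reveal the complex, but a negative result would be ambiguous because the tag could be buried as well. Unfolding the protein after native separation avoids that difficulty.

I would treat the variant as unvalidated, and I am confident that the present blots show only that no large complex was detected. Run a native lane through a second SDS dimension and look for P66 originating at the full-size position. Also test for normal channels in bilayers, alongside wild-type and deletion controls. Use the strain only if both tests support a defect.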